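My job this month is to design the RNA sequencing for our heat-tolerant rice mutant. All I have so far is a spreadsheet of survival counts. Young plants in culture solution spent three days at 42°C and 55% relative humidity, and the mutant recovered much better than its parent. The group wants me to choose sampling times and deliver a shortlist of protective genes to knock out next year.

Before ordering libraries, I need to know what those counts measured. Three days in that air can dehydrate shoots lethally, however much solution surrounds the roots. If the mutant just transpires less, late samples would compare hydrated leaves with drying ones, and my shortlist would fill with consequences of water loss.

I'll therefore repeat the survival assay with both genotypes at 55% and near saturation, using a duration that leaves room to see differences. The parent should fare better in humid air, even with less evaporative cooling. Support for that is limited to one cultivar background, so I'll verify it while recording leaf temperature and following relative water content for at least 36 hours.

The outcome decides the sequencing. If the gap closes without everything simply surviving, I'll measure stomatal conductance and density and concentrate on water control. If it persists, I'll sample both genotypes in humid air before heating and within the first half hour, looking for faster heat shock protein induction. If it only narrows, both explanations deserve a share of the budget.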